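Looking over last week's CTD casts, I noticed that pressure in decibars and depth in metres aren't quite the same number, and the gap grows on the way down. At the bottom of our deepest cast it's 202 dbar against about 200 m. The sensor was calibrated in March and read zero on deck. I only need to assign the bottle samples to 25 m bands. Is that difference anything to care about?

No, that difference is normal and too small to matter for 25 m bands. A metre of seawater exerts about 1.01 dbar, so the two numbers drift apart by roughly 1% as you descend. Your 202 dbar at about 200 m is just what it should be, and doesn't suggest a calibration problem.

Assign the bottles using the depth in metres at the time each one fired. If you only have pressure, multiplying by 0.99 is close enough here.

If you fired bottles at round depths such as 50 or 75 m, they will sit right on the band edges. Assign those by target depth with one consistent rule, such as putting boundary samples in the deeper band, so that 49.8 and 50.2 m stay together.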